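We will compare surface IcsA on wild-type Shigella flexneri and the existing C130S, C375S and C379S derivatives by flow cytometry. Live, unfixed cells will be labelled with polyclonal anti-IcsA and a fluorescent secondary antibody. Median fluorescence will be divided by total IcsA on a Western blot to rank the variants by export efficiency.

A low ratio will leave export undecided. On formaldehyde-fixed, intact S. flexneri, C375S and C379S are invisible to at least one polyclonal antibody, although both are exported and blot normally with it. C130S still stains. Whether live cells behave this way is unknown, so every dim variant will receive two further tests.

First, intact variant and matched wild-type cells (10^9/mL in PBS) will be incubated at 37°C with and without 20 µg/mL proteinase K. Samples will receive an equal volume of SDS sample buffer, go immediately to 100°C for 15 minutes, and be blotted for IcsA and a protease-sensitive periplasmic protein. Digestion will be adjusted until wild-type passenger, the exported domain, is lost while the periplasmic control persists in both strains.

Second, filtered culture supernatants will be precipitated and blotted for shed passenger beside wild type.

An export defect will be reported only if the passenger resists digestion until cells are permeabilized, with no evidence of export from shedding or a surface tag. Variants that are digested like wild type and shed will be classed as exported and removed from the fluorescence ranking.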